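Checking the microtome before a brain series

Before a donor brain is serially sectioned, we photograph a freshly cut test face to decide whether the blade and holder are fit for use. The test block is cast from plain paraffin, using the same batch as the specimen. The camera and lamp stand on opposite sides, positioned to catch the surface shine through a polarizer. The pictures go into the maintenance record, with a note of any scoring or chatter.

When a block contains brain tissue, exact Brewster alignment lets knife marks overwhelm the anatomy, and the lamp should move a few degrees away. This block contains only wax, and the marks are what we want to see. Use the normal mirror alignment.

1. Cut until the whole face is fresh, so that old damage is not blamed on the current blade.
2. Keep lamp and camera at equal angles, about 57° from normal, and pass s-polarized light. This emphasizes the surface finish.
3. Set the exposure below saturation, because clipped highlights conceal fine scratches.
4. Photograph several successive faces. A line recurring in the same place along the cutting direction suggests a nick or debris on the edge.
5. Look for bands across the cutting direction, which suggest vibration or a loose clamp.
6. Replace the blade or tighten the holder as needed, then repeat under identical lighting so that the pictures are comparable.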